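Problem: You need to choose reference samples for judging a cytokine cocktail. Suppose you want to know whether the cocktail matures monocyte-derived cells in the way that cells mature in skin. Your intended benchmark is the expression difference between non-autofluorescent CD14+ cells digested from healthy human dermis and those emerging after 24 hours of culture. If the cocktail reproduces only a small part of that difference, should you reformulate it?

Possible cause: The benchmark may partly measure which cells were collected. Dermal digests yield CD1c− macrophage-like and CD1c+ dendritic-like CD14+ cells, yet the cells emerging within a day can be essentially the latter alone. A cocktail could induce maturation well and still fail to reproduce the removal of a subset.

Test: Establish what your own explants release, since laboratories disagree and the direct evidence for retention is weak. Across two or three donors, obtain absolute counts of both subsets from uncultured dermis, emerged cells including adherent ones, and enzymatically digested explants. Retention is supported if the explants still hold about the original number of CD1c− cells and the emerged cells are CD1c+.

Remedy: As a first choice, rebuild the benchmark from CD14+CD1c+ cells sorted from both preparations, with a fluorescence-minus-one control for each. Preserve the CD1c− fraction, because substantial emigration of those cells would call for a separate benchmark per subset. Matching does not remove other effects of isolation and culture, so do not demand perfect agreement.

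Leave the cocktail unchanged until you have scored it against the rebuilt benchmark.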